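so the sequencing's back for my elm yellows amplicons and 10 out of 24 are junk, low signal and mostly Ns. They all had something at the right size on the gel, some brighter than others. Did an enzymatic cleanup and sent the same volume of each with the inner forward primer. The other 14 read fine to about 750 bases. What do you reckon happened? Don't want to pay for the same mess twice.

Most likely those ten had too little template. Enzymatic cleanup doesn't concentrate anything, so equal volumes shortchange the faint products. The 14 good reads largely clear the primer and the sequencing run.

Match the failures to your gel photo and look at the raw traces.

1. If they were the faint bands, repeat the nested round, pool two or three reactions and column purify into 20 µL. Measure by Qubit or against a mass ladder, as NanoDrop misleads after enzymatic cleanup. Follow your provider's amounts, typically 20 to 40 ng per reaction for a 1 kb product.
2. If bright ones failed too, check what's left in those tubes on a gel, then try column or bead purification to remove salts and leftover reagents. A trace that starts strong and fades quickly suggests too much template, so dilute.
3. If there are overlapping peaks under the Ns, suspect primer dimers or a second product. Gel purify, or clone if a single band still reads mixed.

Before paying for all ten, send three corrected samples and one that worked. Add the inner reverse primer in a separate reaction for one of them, in case the forward primes poorly. Ask the facility to check the signal strengths too, as many rerun failures free.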